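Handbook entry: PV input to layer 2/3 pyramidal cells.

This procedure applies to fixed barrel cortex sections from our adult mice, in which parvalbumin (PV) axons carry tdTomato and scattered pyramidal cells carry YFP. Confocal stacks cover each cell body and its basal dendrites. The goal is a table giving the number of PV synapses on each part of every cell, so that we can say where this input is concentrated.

1. Stain for VGAT and GABA-A receptor α1. The customary marker, gephyrin, goes undetected at about one dendritic PV synapse in ten, but at one somatic synapse in three to five. Requiring it makes somata look underinnervated, and gephyrin intrabodies do not fix this.
2. Accept PV boutons that touch the cell, contain VGAT and lie within 0.15 µm, edge to edge in 3D, of α1 on its surface. Touching alone admits boutons that synapse on neighbors.
3. Set thresholds against background, then vary them and the starting gap. A sound conclusion should survive this.
4. Shift the α1 channel and recount, because some appositions arise by chance.
5. Measure detection separately on somata and dendrites, using synapses identified without α1, preferably by electron microscopy. The completeness of α1 is unestablished, and a pooled rate would hide unequal losses.
6. Calculate (count − false positives)/detection rate for each compartment. Never substitute the fractions in step 1, which describe gephyrin and rest on limited evidence.
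7. Tabulate both total and receptor-confirmed contacts per cell, since conflicting conclusions may reflect marker coverage.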